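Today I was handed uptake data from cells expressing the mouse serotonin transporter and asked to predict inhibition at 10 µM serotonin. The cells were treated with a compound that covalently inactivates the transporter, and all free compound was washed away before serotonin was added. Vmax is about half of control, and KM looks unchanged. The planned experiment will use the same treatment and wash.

Could inhibition strengthen at high serotonin? That happens when a reversible inhibitor prefers the inward-facing state that substrate builds up, while noise hides the fall in KM. In that case I would compare IC50 at low and high substrate.

Here, though, inactivation is permanent and finished before serotonin arrives. No free compound remains to exploit a change in conformation. I simply have fewer working transporters, which explains the lower Vmax and normal KM. I will use the ordinary reading and predict about 50% inhibition at 10 µM.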